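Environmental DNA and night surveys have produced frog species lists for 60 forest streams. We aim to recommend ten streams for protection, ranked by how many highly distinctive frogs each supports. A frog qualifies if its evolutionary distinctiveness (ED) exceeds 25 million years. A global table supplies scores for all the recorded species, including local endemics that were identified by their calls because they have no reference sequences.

The natural first attempt is to join the table to the stream lists and count qualifying frogs. However, the unsequenced endemics probably carry imputed scores, so streams could win or lose through the filling-in rule. Genus or family means tend to add about 40%, whereas sharing relatives' ED removes roughly a third to a half. Hybrids may balance overall yet miss badly in one clade. Discounting every score would also be wrong, since tree-derived values can hold up well.

1. We will label each score as tree-derived or imputed and identify the method. We will count imputed species above or near the threshold and also review those far below it.

2. We will obtain the best-sampled dated phylogeny of all frogs, fix its topology, and constrain missing species to their genus or family. Complete trees will be sampled using PASTIS and MrBayes with a pure-birth prior.

3. On every tree, we will calculate ED = Σ(L/n) along each root-to-tip path, with L the branch length and n its number of descendant species.

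4. We will take median ED before restricting the data to our frogs, and then rank the streams. We will report how often each frog passes the threshold and each stream makes the ten.

5. Evidence on these biases is limited and mixed, so we will test them here. We will plot old scores (y) against new (x), coloured by method, and calculate median log(old/new) by method and clade. If tree-derived scores depart from the 1:1 line, we will investigate dating and sampling. We will also flag possible oversplitting, which lowers ED.

6. Should recalculation prove impossible, counts will start from tree-derived scores, with imputed species admitted or excluded only on independent evidence. A split from the closest living relative more than 25 million years ago will justify admission. Undecided frogs will be listed as unresolved beside each stream.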